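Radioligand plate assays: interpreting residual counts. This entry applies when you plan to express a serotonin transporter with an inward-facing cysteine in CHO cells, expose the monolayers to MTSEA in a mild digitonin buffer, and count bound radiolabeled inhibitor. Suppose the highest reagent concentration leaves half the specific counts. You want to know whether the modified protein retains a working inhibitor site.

Check permeabilization first. Residual counts can come from transporter that was never modified. This is established for rat SERT Cys277 in HeLa cells with fluorescent ASP+, where about half of binding escapes 5 mM MTSEA at 10–15 μg/mL digitonin and none escapes at 25 μg/mL. It is a reason to test your CHO assay before interpreting the remainder.

1. Divide the plate among your present digitonin dose and two higher ones, including 25 μg/mL if you are below it.

2. At each dose, apply 1 μM to 5 mM MTSEA for five minutes at 22 °C, then wash.

3. Assay binding, since permeabilization undermines uptake measurements. Subtract counts obtained with 10 μM fluoxetine.

4. Normalize to MTSEA-free wells with matching digitonin, so that detergent losses are not counted as inhibition.

5. Repeat with the parent lacking the cysteine to reveal inhibition at other sites.

Adopt the lowest dose that maximizes inhibition and preserves specific counts. Conclude that modified protein binds only when the remainder persists despite increases in both detergent and MTSEA.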